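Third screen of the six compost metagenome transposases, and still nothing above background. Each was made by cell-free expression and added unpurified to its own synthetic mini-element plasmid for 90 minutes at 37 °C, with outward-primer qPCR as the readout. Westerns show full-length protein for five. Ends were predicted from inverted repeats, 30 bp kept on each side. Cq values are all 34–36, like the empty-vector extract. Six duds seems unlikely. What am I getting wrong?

I'd suspect the shared assay, starting with the trimmed ends. Thirty base pairs can omit subterminal binding sites, and inverted repeat predictions can miss the true tips. Without a positive control, though, you can't yet call any of them inactive.

- Rebuild with 100 to 200 bp of each end plus native flanks, checking boundaries against empty sites or target duplications.
- Check each family, because outward primers need joined ends. That suits IS3, IS30 and IS256, but can miss cut-and-paste enzymes, which need a donor-loss or target-insertion assay.
- The extract may inhibit qPCR or degrade products. Treat with RNase and proteinase K, clean up the DNA, and try a defined expression system if nucleases are the problem.
- Supercoiled donor can suppress end joining by an IS256-type enzyme, though this may not be general. Alongside uncut plasmid, try each donor cut once in the backbone before it meets the protein. In E. coli extract, protect linear DNA from RecBCD with GamS.
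- Conditions may be wrong, particularly for hot compost. Try 30, 37 and 50 °C with 5 to 10 mM magnesium, expressing the protein with the substrate present, since many transposases act best as they're made.

Before reordering anything, spike about 1,000 copies of a synthetic junction into water and into extract, before and after incubation. Failure in water implicates the primers, failure in both extract samples suggests inhibition, and loss only after incubation means degradation.

If recovery is good, try your existing donors linearized, then rescreen with longer ends alongside a known circle former such as IS911. Your fallback is the same qPCR after expression in E. coli, which supplies host factors.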